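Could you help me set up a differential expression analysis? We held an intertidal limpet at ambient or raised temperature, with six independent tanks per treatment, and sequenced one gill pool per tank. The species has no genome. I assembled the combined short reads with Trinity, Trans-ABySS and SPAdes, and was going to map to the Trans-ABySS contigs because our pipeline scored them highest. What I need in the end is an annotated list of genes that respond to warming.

Revisit the assembly choice first, because duplicates and fragments can scatter one gene's reads across several entries. If your pipeline uses RSEM-EVAL, it probably rewarded completeness while tolerating extra copies and misassemblies, size penalty notwithstanding. TransRate favors clean assemblies, even fragmented ones, and may rank yours almost backward. Whichever score was installed may have chosen your winner.

Filter all three assemblies at 200 bases and run both scores on identical reads. Other groups' results are mixed, so see whether yours actually conflict.

Next, count complete BUSCOs and known mollusc proteins spanned almost entirely by one contig. Drop clearly incomplete or fragmented candidates. Among similarly complete survivors, take the one with the fewest duplicated BUSCOs and uncovered bases. If only redundant ones survive, cluster and reassess them, even if RSEM-EVAL worsens. Inspect contigs matching unrelated proteins for chimeras. This rule is practical advice whose effect on expression accuracy is untested.

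Then annotate, quantify with Salmon, sum to gene groups and test temperature in DESeq2, using tanks as replicates. Report both scores and your trade-off.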